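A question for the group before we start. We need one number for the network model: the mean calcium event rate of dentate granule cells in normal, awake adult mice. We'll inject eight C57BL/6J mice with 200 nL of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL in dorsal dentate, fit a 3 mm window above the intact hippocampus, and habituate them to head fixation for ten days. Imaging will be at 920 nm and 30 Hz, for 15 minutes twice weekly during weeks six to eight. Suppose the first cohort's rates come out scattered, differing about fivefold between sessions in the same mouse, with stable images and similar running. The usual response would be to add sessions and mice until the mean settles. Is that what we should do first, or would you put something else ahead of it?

More sessions will help if we are sampling ordinary variation around a normal rate, so let's ask what could move that rate fivefold within one mouse. Stable images argue against drift or a clouding window. Similar running removes the main behavioural explanation, and ten days of habituation makes novelty less likely. Granule cells fire sparsely, so counting noise deserves thought, but it would give fivefold swings only if whole sessions contained a handful of independent events, which our counts will show immediately. Steadily rising indicator expression should produce a trend more than scatter.

That leaves the possibility that the circuit itself changes state. We are delivering 4 × 10^9 vector genomes into a small region, then allowing six to eight weeks of strong expression of a calcium-binding protein. Heavy AAV loads can damage dentate cells, and both overexpression and window surgery can disturb excitability. In a structure so prone to involvement in seizures, intermittent epileptiform activity could inflate some sessions, while suppression after an episode could depress others. The images and running could look normal throughout, and our 30 minutes of imaging a week could easily miss the episodes themselves.

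We haven't shown that this is happening, and arousal could still contribute. But the distinction matters, because every additional mouse would receive the same preparation. We could end up with a very precise mean for an abnormal dentate, when the model needs a normal one.

So we should check the preparation before enlarging the study. We would first inspect the existing raw movies and whole-field traces for synchronous bursts, waves and prolonged silences. Because clean movies cannot exclude episodes between sessions, we would also record several days of hippocampal field potentials with video in a few of these mice, alongside uninjected controls with windows. Abnormal activity would mean revising the preparation, starting with a lower dose, while clean recordings would justify adding sessions and mice. I am fairly confident of that order, though much less sure that we will find pathology.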